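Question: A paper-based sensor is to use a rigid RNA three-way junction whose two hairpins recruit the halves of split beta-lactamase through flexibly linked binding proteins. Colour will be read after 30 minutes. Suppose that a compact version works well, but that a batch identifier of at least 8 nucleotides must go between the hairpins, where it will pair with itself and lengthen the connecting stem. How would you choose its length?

Model answer: The insert lies in a duplex that holds two cooperating parts. Every pair added to such a duplex turns one part about 33 degrees relative to the other while moving it only 0.28 nm, so a small insertion can matter more for direction than for separation.

Here two nucleotides make one pair. The minimum identifier would turn one enzyme fragment about 130 degrees from its partner, and a sensor with perfectly good components might stay blank.

The guide is a rigid two-hairpin junction with split luciferase, in which roughly 8 extra nucleotides act like a half turn and extinguish signal, flexible linkers notwithstanding. Roughly 18 act like a whole turn and only weaken it. Rotation is probably responsible, but a different junction and enzyme need their own test.

I would fold each complete design, count the pairs actually gained, and provisionally favour 18 to 22 nucleotides. I would then assay even lengths from 0 to 24 at equal RNA amounts against a no-RNA blank. If colour dips and recovers, the identifier should take the length at the top of the recovery.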